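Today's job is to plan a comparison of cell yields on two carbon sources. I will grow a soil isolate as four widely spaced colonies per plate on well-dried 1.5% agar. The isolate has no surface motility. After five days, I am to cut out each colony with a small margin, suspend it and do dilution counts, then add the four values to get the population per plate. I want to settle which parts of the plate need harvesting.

My first thought is whether I would leave cells behind in the clear areas. That is a real concern with swimming colonies in soft agar, where apparently vacant medium can hold millions of viable bacteria per millilitre and needs counting against an uninoculated plate.

Here the agar is 1.5% and dry, and the isolate cannot move across its surface. The gel is too firm to swim through, so the cells have no route into the surrounding space. Each colony widens by growth at its own boundary, which my small margin will include. A survey of the distant clear agar would add nothing useful to the yield.

I will lift each colony with the agar beneath it, disperse it thoroughly in a known volume and plate tenfold dilutions. For each suspension, total CFU equals colonies counted, divided by plated volume and dilution, multiplied by suspension volume. I will keep harvest age and handling the same for both carbon sources.

I will harvest only the four colonies and report their sum as the yield per plate.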